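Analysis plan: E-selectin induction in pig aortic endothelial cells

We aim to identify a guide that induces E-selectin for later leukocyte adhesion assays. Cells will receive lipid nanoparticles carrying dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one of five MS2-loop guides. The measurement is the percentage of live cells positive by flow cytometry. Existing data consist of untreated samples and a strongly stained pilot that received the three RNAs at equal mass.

The pilot will not count as evidence of guide activity. MPH in excess can switch on a promoter without being directed there, and untreated samples cannot measure this contribution. E-selectin responds to NF-κB, of which p65 is a subunit, so such background is plausible.

Calibration will therefore precede ranking. Our reference mass ratio will be 0.8 : 0.00625 : 1 (dCas9-VP64 : MPH : guide), which is unverified in pig endothelium. Using individually encapsulated RNAs, we will hold dCas9-VP64 at 80 ng and guide at 100 ng per 100,000 cells. MPH will follow a threefold dilution series from 100 ng to about 0.1 ng, with an additional zero. Each level will be run with both the pilot guide and a scrambled MS2-loop guide.

The primary endpoint is defined as follows:

Specific activation = % positive with targeting guide − % positive with scrambled guide.

We will carry forward the lowest MPH level that approaches the maximum endpoint while scrambled staining stays near untreated staining. Guides will then be ranked in co-encapsulated particles across several total doses, each with its scrambled match. Should background return, we will lower MPH first and test it alone. Any formulation change will trigger recalibration.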